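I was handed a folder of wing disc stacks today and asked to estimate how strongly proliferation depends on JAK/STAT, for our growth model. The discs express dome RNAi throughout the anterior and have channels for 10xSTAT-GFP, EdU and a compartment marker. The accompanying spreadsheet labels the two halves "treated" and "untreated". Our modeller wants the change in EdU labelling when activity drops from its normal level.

I need a normal level first, and I doubt this folder contains one. Removing Dome also removes the pathway's brake on unpaired expression. The extra ligand can reach posterior cells, whose receptors are intact, so "untreated" probably means overstimulated. I would be giving the modeller the gap between too little signalling and too much.

I'll request driver-only larvae, staged, labelled and imaged alongside a fresh RNAi cross. For both GFP and EdU, I'll divide each compartment's value by that of the same region in those controls. The anterior comparison goes into the model. The posterior comparison tells me how large the spillover is, since I have no established correction factor to borrow.

I also want mirror and Nubbin checked. If posterior notum is turning into wing, I am not even counting the same tissue.

For a cleaner estimate, I'll set up anterior expression of Dome lacking its intracellular domain. It sequesters Unpaired while blocking signalling, so the neighbours should stay near normal. Its block may be gentler, so I'll measure the reporter again.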